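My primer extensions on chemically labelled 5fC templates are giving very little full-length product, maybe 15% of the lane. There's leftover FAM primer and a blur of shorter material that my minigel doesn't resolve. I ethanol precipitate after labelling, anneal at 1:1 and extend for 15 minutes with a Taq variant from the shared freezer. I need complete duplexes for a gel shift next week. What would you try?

Order the full-length complementary strand today and anneal it instead. Your polymerase is probably stalling at the bulky label, and annealing also guarantees a G opposite it. Put FAM on the new strand, mix with a 1.2-fold excess of template in 10 mM Tris and 50 mM NaCl, heat briefly to 90 °C and cool slowly.

If you must extend, run labelled and unlabelled template reactions on a long denaturing gel to separate these causes:

1. A stop near the 5fC with only the labelled template means the adduct is blocking. Try Klenow exo minus at 37 °C or Vent exo minus at 60 °C for an hour with 200 to 500 µM dNTPs, bearing in mind that bypass can introduce a mismatch. If your label is malononitrile and you're using Thermo Sequenase near pH 7, inserting A opposite the adduct causes pausing, so favour G with 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP for two hours at 60 °C.
2. Mostly unused primer suggests template loss or reagent carryover. Desalt on a spin column, requantify and use 1.5 template equivalents.
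3. Poor extension on both templates points to the shared enzyme or dNTPs, so replace them.

Whichever route you take, purify the duplex on a long native gel beside a single-stranded control, since leftover strands can bind protein and confuse the shift. If the template is too long for one complement, anneal two adjacent oligos, with a 5' phosphate at the junction, and ligate them well away from the adduct.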